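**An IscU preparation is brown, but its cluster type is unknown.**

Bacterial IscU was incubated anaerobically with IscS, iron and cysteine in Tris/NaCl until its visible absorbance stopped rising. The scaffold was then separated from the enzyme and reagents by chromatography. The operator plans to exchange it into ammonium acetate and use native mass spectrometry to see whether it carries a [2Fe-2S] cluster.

Spraying from ammonium acetate is standard, and its drawback is that it inhibits IscS-driven assembly when the reaction must proceed in the spray solution. Such experiments need ammonium formate and an optical activity check. Here, assembly finished in Tris and the enzyme was removed, so there is no reaction left to inhibit.

Proceed with deoxygenated ammonium acetate, keep the sample anaerobic and spray promptly under gentle conditions. Look for a species about 174–176 Da heavier than cluster-free IscU, which is consistent with one [2Fe-2S] cluster.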